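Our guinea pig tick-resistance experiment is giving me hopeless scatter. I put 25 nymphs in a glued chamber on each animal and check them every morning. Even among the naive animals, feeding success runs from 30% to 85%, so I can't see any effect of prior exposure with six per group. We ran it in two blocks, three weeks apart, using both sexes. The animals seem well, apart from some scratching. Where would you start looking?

Start with the chambers, because scratching can lift an edge or crush nymphs. For each animal, split the 25 into engorged, dead attached, never attached and missing, then plot by block and sex. That should separate the main possibilities.

1. Missing or crushed ticks point to chamber damage. Clip closely, let the glue cure overnight, add a protective jacket or collar, and check seals twice daily.

2. Many unattached ticks, especially in one block, suggest tick condition. Use one cohort, at least three to four weeks past the moult and stored at high humidity, and distribute each vial across groups.

3. Poor attachment on scattered animals suggests stubble, stray glue or irritated skin. Standardise site preparation and count attachment at 24 hours.

Sex is a less likely cause, but balance it within blocks. Note who scratches, since itching in previously exposed animals may be part of the resistance response.

You may still rescue this experiment by comparing engorged weights, if you have them, as these often show resistance more clearly than feeding success. Include block in the analysis and treat the animal as the replicate.

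Before repeating, try the improved setup on three or four naive animals, aiming for consistent feeding above about 70%. If scatter persists, make weight your primary endpoint and size the groups from the observed variance.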